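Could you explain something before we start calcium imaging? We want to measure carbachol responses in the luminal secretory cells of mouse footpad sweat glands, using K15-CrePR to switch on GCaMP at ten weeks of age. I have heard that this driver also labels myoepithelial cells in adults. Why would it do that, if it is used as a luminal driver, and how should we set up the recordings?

It does label both layers in adults, probably because the K15 promoter is active in mature myoepithelial cells. K15 antibody and an independent K15-GFP transgene both mark the basal layer without any Cre. Induction at postnatal days 5–9 reportedly labels just luminal cells, but the reason is unsettled. Expression might spread as glands mature, or weak myoepithelial activity might always be present and show up only with sensitive reporters or more RU486.

Either way, your planned recordings could mix two cell types. Try dosing on days 5–9, and verify it with your GCaMP line, since other labs' experience is mixed. On day 22, stain for GFP, K8 and smooth muscle actin, and count labeled cells by layer. You need plenty of labeled luminal cells and virtually none in myoepithelium or separately housed vehicle controls.

If that fails, revisit the dose or driver, or change the reporter or driver if controls are labeled, and retest. If it passes, stop dosing, repeat the staining in both groups at ten weeks, and record from the cohort that remains selective.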